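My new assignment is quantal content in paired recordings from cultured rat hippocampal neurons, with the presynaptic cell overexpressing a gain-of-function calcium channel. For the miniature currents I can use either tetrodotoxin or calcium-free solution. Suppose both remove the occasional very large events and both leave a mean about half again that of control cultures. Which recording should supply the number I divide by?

Neither earns that role just by removing big events. At fly larval junctions overexpressing such a channel, minis can remain enlarged under either treatment, possibly through release of several vesicles together. I can't assume that happens in rat neurons, but if it does, both divisors will undercount release.

I'll first overlay the mini histograms. If the shift is real, I'll take a few pairs per group, omit tetrodotoxin, and reduce calcium until about 80% of stimuli fail. With around 100 successes, I'll look for the first amplitude peak above the failures. Assuming Poisson release, ln(trials/failures) also gives quantal content, though only at that calcium.

Noise is my main obstacle. This approach isn't a proven improvement, and many central synapses have no resolvable quantal peak, so I'll pilot it before committing cultures.

A peak matching the big minis lets me keep the usual ratio. A normal peak below their mean is the divisor I'll try instead. If nothing resolves, I'll compare evoked amplitudes and failure rates and claim no quantal size.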